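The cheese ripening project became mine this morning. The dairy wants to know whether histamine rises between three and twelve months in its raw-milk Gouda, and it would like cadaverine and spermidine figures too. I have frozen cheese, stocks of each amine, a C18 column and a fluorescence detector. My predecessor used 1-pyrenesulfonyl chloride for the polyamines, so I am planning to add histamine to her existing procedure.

What changes when I add histamine? Her linear polyamines each make a single peak. Histamine also forms an excimer with this label, so 350 nm excitation and 486 nm emission should serve, but it can emerge at three quite different times. All three products have the mass of doubly labelled histamine, so extra peaks need not mean an unfinished reaction.

Simply adding it to her mixture would leave me guessing which peaks belong to it. I will therefore label each stock separately at several levels, overlay the full traces on a reagent blank, and keep the excimer peaks that track concentration. Little has been published on this, which makes my own map essential.

The latest histamine peak probably trails cadaverine closely. If they merge, rising histamine in old cheese could look like rising cadaverine. I want a resolution of 1.5 or more there.

My histamine response will be A1 + A2 + A3, assuming I confirm three areas, for calibrants as well as cheese. Before reporting, I will also test recovery and compare spiked-cheese and solvent slopes, switching to standard addition before extraction if they differ.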